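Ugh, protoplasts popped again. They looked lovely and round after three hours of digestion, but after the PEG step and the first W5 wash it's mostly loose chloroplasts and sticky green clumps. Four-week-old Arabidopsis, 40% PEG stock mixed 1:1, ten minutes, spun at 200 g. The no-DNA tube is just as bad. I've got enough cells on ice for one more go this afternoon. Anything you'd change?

I'd make fresh PEG solution and handle the wash more gently. The no-DNA tube clears your plasmid, and the timing points to osmotic shock or shear.

- Check that the PEG contains mannitol and calcium. For 5 mL, use 2 g PEG 4000, 1.25 mL of 0.8 M mannitol and 0.5 mL of 1 M calcium chloride, made up with water. Dissolve it fully and use it at room temperature.
- Cut the incubation to five minutes. Mix 100 µL of cells, 10 µL of DNA and 110 µL of PEG by gentle tapping, using cut tips for the cells.
- Dilute gradually, adding 440 µL of W5 in three or four portions over a minute and rocking between them.
- Spin at 100 g for two minutes with the brake low, in round-bottomed tubes. Leave a little liquid behind and resuspend by rocking.

If your cells are sitting happily in the same W5, that bottle is fine. Otherwise, check it against 154 mM NaCl, 125 mM calcium chloride, 5 mM KCl and 2 mM MES, pH 5.7. Just before transfection, move them into MMG (0.4 M mannitol, 15 mM magnesium chloride, 4 mM MES) at about 200,000 per mL.

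Before committing the rest, spend fifteen minutes on one small no-DNA aliquot. Look at a drop in MMG, after PEG, after dilution and after spinning, without a coverslip so you don't crush them. Some shrinking and clumping in PEG is normal. Wherever loose chloroplasts first appear is the step to fix. If it's the spin, dilute with extra W5 and let them settle for 20 to 30 minutes instead. If it's the PEG, try a 30% stock with the same mannitol and calcium, accepting fewer transformants.

If even gentle handling bursts them, the batch is probably fragile, so save your DNA. Next time, use well-watered, unbolted plants and try tape-sandwich peeling, which cuts digestion to about an hour.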